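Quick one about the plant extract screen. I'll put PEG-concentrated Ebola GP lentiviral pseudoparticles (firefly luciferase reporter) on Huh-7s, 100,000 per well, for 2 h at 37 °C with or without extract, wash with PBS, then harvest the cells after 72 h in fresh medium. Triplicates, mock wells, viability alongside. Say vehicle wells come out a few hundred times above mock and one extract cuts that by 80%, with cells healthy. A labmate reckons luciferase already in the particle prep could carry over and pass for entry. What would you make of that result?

The detail that matters is the 72 hours between washing and harvesting. Your labmate is right that the prep can contain luciferase, since producer cells express the reporter and PEG can bring down protein and vesicles along with the particles. That could matter if you were reading a few hours after adding them.

To explain your result, though, the enzyme would have to survive the wash, stay with the cells, and remain active for three days at 37 °C. The PBS wash and medium change remove most of the free material, and firefly luciferase is unstable at that temperature, with a half-life in cells of roughly three to four hours. That gives you around 20 half-lives, or roughly a millionfold drop. Even a generous six-hour half-life would leave only about one part in 4,000 of whatever survived washing. Meanwhile, transduced cells are continuously making fresh enzyme, and 72 hours is when that signal should be strong. Carryover is not a credible source of a signal hundreds of times above mock.

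It doesn't explain the drop either. If vehicle is, say, 300 times mock, your extract wells are at about 60 times mock, so both are comfortably above background. Both also received the same prep, and any small residue common to them would make the inhibition look slightly weaker than it really is.

I'd read this as a real, roughly fivefold reduction in Ebola GP pseudoparticle transduction, in healthy cells, and call the extract a hit in your entry screen. You don't need to change the protocol for carryover. Take it on to the usual follow-up, a dilution series for an IC50 with VSV-G particles alongside, to see how potent it is and whether the effect is specific to GP-mediated entry.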